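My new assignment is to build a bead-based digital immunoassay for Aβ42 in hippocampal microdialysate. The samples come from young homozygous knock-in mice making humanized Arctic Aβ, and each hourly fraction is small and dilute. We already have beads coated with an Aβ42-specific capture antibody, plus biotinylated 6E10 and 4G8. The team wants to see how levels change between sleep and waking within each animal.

I nearly crossed off 4G8 because the mutation falls inside its epitope. That would have confused a possible loss of affinity with the sensitivity of the finished assay, which also depends on nonspecific signal and the peptides available. For instance, 4G8 can pick up N-terminally shortened forms that 6E10 misses. On MSD plates it reportedly has the edge for young Arctic brain, though the evidence is sparse and the reason untested. Beads and dialysate need their own ranking.

I will pool spare fractions, dilute them stepwise in perfusion fluid, and test identical aliquots with each detector on the same bead lot. Blanks and standards will go in that fluid too. I will adopt whichever detector quantifies the most dilute pool while giving consistent dilution-corrected values and acceptable spike recovery.

The mutation still matters for reporting. I will divide each fraction by that mouse's baseline, which should remove a constant detection factor, and I will only claim absolute dialysate concentrations against an Arctic Aβ42 curve.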